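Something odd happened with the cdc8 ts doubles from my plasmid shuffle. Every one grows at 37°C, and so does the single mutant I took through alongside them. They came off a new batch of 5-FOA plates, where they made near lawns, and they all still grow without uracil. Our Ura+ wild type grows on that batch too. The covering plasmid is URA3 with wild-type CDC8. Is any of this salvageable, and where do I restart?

Yes, the strains should be salvageable, but the 37°C result isn't. That 5-FOA batch isn't selecting, as your Ura+ wild type shows, so the cells kept the CDC8 plasmid and it is masking the ts allele. Restart at the shuffle, preferably from your pre-FOA stocks, though the current patches will do if they're all you have.

Most likely the 5-FOA was left out, underdosed or overheated, or the pH was too high. Remake the plates in synthetic medium with 1 g/l 5-FOA and 50 mg/l uracil, adding the filter-sterilised solution once the agar has cooled to about 55°C. Keep the pH around 4 or below. Test one plate with Ura+ and ura3 strains, and if the Ura+ strain still grows, try another lot of powder.

Grow your strains with uracil for a day or two at 23 to 25°C to allow plasmid loss, then plate dilutions on 5-FOA at that temperature. Expect discrete colonies in three to five days. Restreak several, confirm that they fail without uracil, and check that the single mutant dies at 37°C before scoring the doubles.

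If the single gives colonies on good plates and a double doesn't, you may have synthetic lethality, which you can confirm by tetrads.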